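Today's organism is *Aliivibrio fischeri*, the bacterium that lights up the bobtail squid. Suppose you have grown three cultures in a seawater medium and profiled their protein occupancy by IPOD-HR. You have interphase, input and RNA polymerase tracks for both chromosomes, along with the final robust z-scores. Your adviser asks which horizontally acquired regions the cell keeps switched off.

You will be tempted to circle the mountains. But remember that this assay measures recovery at an interphase, and some protein-coated DNA is depleted there, probably because it partitions elsewhere. In *Vibrio cholerae*, the valleys are AT-rich, carry phage genes and overlap H-NS binding. The mountains are silent too, but they are GC-richer and enriched for metabolism. You could circle them all and miss much of what your adviser wants.

So search twice. Smooth over 256 and 512 base pairs. Seed wherever the broader track's median, across at least 1,024 bases, beats the narrower track's 90th percentile. Extend while that holds, stopping at zero crossings. Now multiply by minus one, recalculate the cutoff, and build a second, separate list.

Next, look at each valley before polymerase subtraction. Is it still there? It must be, because subtraction can dig holes at busy genes. Demand low transcription, agreeing replicates and good unique input coverage as well.

Finally, ask which list favors AT-rich mobile DNA. The H-NS assignment rests largely on ChIP-seq from a different *V. cholerae* strain, so test yours by binding or deletion.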